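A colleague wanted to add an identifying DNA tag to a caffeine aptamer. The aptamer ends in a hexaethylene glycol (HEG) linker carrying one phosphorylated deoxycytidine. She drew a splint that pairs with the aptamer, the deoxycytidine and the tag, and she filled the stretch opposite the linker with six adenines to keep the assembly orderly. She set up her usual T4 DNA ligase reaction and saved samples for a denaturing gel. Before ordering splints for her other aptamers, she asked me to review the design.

I would change the spacer to two thymidines before she orders more. Unpaired bases opposite a tether must fit within its reach or loop out. HEG typically spans about 19 Å, which matches two bases. Six adenines stack into a stiff stretch of about 29 Å, probably holding the deoxycytidine away from the junction, so she should expect very little tagging. If she needs six bases, thymidines can loop out and should give tens of times more product. This explanation is inferred from yields and geometry, so she should compare the splints on one gel.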